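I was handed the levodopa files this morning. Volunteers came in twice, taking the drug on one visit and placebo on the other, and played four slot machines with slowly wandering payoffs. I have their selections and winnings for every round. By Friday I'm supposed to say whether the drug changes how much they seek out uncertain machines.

I need to control repetition first, since it resembles avoiding uncertainty. A last-choice bonus misses older habits, and if levodopa loosens those, reduced exploration could vanish from my estimate.

I'll keep a trace for every machine, starting each visit at zero and updating each round: H ← H + α(1[chosen] − H). My softmax will take β(μ + φU + ρH), with Kalman means μ. For U, I'll try counting distinct alternatives played since that machine's last use, checking it against Kalman uncertainty. Both ρ and logit α get hierarchical drug shifts, alongside β and my target, φ.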